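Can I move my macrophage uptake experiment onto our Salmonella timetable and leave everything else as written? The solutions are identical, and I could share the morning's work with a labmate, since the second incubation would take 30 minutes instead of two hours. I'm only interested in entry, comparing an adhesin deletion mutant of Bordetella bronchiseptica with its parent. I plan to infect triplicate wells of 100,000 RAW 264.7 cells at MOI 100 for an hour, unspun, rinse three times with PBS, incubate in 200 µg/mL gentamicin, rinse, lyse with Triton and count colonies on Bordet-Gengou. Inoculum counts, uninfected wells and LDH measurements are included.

At MOI 100, each well receives ten million bacteria. Three rinses remove most free organisms, but leave those attached to macrophages or plastic. Colony counts measure entry only if gentamicin reduces that remaining population to well below the number inside cells.

Thirty minutes can suffice for Salmonella because gentamicin kills susceptible strains rapidly. Identical solutions do not guarantee the same killing rate for Bordetella bronchiseptica, which tends to be less susceptible to aminoglycosides. A concentration of 200 µg/mL is high and may be enough, but the original two hours may also be doing necessary work. If, for illustration, 500,000 bacteria remained outside and one percent survived, they would contribute 5,000 colonies, which could rival the internalised population. The error would also follow your variable of interest. If the parent adheres better, it leaves more external survivors, creating or exaggerating an apparent entry defect in the mutant.

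Your existing controls would not expose this. Inoculum counts establish equal dosing, uninfected wells detect contamination, and LDH addresses cytotoxicity that could lose cells or admit antibiotic. None measures extracellular killing. Leaving the plates unspun is reasonable for an adhesin comparison, and a shorter incubation would otherwise help, since it allows less time for intracellular killing and macrophage damage. The decision therefore rests on how quickly these two strains die.

Run one cell-free killing test before switching. Expose each strain at the full inoculum to 200 µg/mL gentamicin in your infection medium at 37 °C, sample at 30 minutes and two hours, wash away the drug, and plate on Bordet-Gengou. Using the full inoculum gives some margin for attached bacteria being harder to kill. If survivors of both strains at 30 minutes are negligible beside your expected intracellular counts, say below one percent, join your labmate's timetable. If only two hours achieves that, keep two hours, and if neither does, change to an antibiotic that clears both strains, with polymyxin B as a candidate. Until those plates are read, stay with your written schedule.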